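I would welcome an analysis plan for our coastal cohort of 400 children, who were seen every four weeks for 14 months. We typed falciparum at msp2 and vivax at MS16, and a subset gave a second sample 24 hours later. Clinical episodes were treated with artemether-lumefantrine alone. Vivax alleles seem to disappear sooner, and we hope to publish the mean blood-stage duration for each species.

Plan to publish the vivax figure as a probable lower bound, without claiming from it that vivax clears faster. Relapses can repeat an MS16 allele, so the fit may turn one three-month infection into three one-month episodes. Expect time to relapse to be understated as well.

1. Estimate infection histories by MCMC with genotype acquisition rates, imperfect detection and Weibull durations, accounting for treatment and lumefantrine prophylaxis. Give vivax relapse and liver-clearance rates too.
2. Build detection priors from your 24-hour pairs, starting near 0.7 for falciparum and 0.5 for vivax.
3. Spend most of your effort simulating this cohort and refitting it with those same priors. Vary shape, detection and relapse, and include means several times longer than you found. Report every true mean compatible with your estimate, even beyond its upper credible limit.
4. Do this for each species. Falciparum usually comes back accurately, but runs short with poor detection or a small Weibull shape.
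5. Count consecutive positives, refit vivax without relapses, and try omitting alternate visits.

The evidence for this bias comes from one model family, so relax the lower-bound wording if your simulations recover long vivax infections.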